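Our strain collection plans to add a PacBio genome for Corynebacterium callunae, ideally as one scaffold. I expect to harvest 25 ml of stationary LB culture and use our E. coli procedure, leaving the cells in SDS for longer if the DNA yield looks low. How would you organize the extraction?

Extra time may not help, as detergent methods can leave the related C. glutamicum unopened. In its isolate BRC-JBEI 1.1.2, a mixture containing Zymolyase releases assembly-quality DNA, even without yeast glucan to digest. Try that first on C. callunae. Give the pellet 30 units of Zymolyase 100T in 2 ml of SDS, Triton X-100 and Tween-80 (2% each), DTT (5 mM), EDTA (2 mM), NaCl (250 mM) and RNase A (1 mg/ml). Warm to 50°C for 30 minutes, then 37°C for 3 hours. Extract with phenol-chloroform, precipitate with isopropanol, and sequence once yield and length pass inspection.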